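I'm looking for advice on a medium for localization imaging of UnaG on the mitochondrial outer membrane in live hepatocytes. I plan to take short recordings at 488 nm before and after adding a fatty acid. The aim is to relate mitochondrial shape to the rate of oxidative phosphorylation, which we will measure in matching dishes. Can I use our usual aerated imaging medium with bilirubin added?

Yes, keep it aerated. For most UnaG localization work, I would add glucose oxidase and catalase as well as bilirubin. Oxygen promotes the photo-oxidation that ends each flash, so aeration costs photons, and that mixture also protects Cos7 cells during prolonged illumination.

However, you are studying oxidative phosphorylation, which consumes oxygen. A scavenger would change the very activity that you want to relate to shape, and your imaged cells would no longer match the dishes used for respiration. Even if they survived for hours, that would not show that their mitochondria were working normally.

Keep the added bilirubin, because dark UnaG recovers by binding a fresh molecule. You need no ultraviolet activation. If spots overlap, try lowering the bilirubin, bearing in mind that acquisition will take longer. Don't assume that bilirubin alone protects against the light, since that is only a possibility. Follow movement, shape and viability after your intended exposure, alongside unilluminated hepatocytes in the imaging medium and in ordinary medium.

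Accept the lower photon yield and run the experiment without the scavenger.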